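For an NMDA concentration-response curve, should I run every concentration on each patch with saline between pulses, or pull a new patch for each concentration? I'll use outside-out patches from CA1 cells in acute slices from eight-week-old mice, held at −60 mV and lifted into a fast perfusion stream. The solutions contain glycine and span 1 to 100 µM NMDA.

Best answer: Reusing a preparation assumes that rinsing ends each stimulus. That can fail when tissue retains a drug and the response strengthens its action. Intact neurons in slices like yours sometimes depolarize irreversibly after just three minutes of 20 µM NMDA, probably because lingering agonist acts on receptors that depolarization has relieved of magnesium block. Those experiments call for an immediate five-minute chase of 100 µM APV.

That loop needs retained agonist and a voltage that is free to move. Your excised patch has no surrounding tissue, and the amplifier fixes its potential, so saline really does end the response. Run all concentrations on each patch, with ordinary washes and no antagonist. You can then normalize within patches, which removes the large differences in channel number between them.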